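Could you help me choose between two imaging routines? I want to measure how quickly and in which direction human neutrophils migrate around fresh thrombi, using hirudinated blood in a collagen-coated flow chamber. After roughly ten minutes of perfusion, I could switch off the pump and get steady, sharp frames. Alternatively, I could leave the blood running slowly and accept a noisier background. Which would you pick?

Leave the blood running. Under low shear, healthy neutrophils crawl preferentially upstream and usually remain close to thrombi. Switching off the pump slows them and abolishes the upstream preference, so your sharper frames would show healthy cells behaving as though they were impaired.

Here is how I would set it up.

1. Coat the chamber with 0.2 mg/mL fibrillar type I collagen for 90 minutes at 37 °C.
2. Use hirudin at 525 ATU/mL, and mix your dyes into the blood. This avoids a rinse, which matters because washing out the blood at 200 s⁻¹ also costs you speed and direction.
3. Hold the wall shear rate at 100 s⁻¹ until the final frame. At 200 s⁻¹, cells in blood still head upstream, but fewer donors show clear movement toward thrombi. At 300 s⁻¹, most cells travel downstream.
4. Measure speed, angle to the flow and distance to the nearest thrombus. Compare those distances with random tracks of matching length and speed.

Work out the blood volume for the entire movie beforehand, and load enough that the pump never has to pause.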